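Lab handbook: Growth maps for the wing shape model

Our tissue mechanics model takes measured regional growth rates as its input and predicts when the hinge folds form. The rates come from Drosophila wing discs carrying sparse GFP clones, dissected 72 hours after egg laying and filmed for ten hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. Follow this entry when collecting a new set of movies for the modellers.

1. Add adenosine deaminase (ADA) to 8.3 ng/ml, using 41.5 µl of fresh 10 µg/ml dilution per 50 ml. Extracellular adenosine can inhibit proliferation, and the model would treat a culture slowdown as development.
2. Omit methoprene, which reportedly gives no benefit.
3. Plot hourly clone volume growth in siblings given ADA or vehicle. Stalled discs can look healthy, and support for ADA is only qualitative.
4. Finish that check before trying insulin or modelling an intrinsic limit. If ADA prolongs growth, the plateau depended on the medium.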